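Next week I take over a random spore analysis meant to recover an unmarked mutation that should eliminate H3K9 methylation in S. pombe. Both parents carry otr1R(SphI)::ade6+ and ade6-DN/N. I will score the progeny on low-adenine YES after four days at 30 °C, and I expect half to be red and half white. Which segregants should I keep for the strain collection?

The segregants I want should be pink. Full heterochromatin loss leaves more color with an ade6 deletion than with a missense allele, so waiting for whites could make a good cross look like a failure. Because this varies between labs, I will check by growing clr4∆ in the same background next to the red parent and a native ade6+ strain. Anything whiter than clr4∆ gets its own box, since paleness does not show greater loss. I will keep the progeny that match clr4∆ and verify them by reporter RT-qPCR.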